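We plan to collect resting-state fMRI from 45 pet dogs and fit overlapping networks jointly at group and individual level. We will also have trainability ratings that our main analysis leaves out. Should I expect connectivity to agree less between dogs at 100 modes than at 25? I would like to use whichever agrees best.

Don't assume either direction in 45 dogs. In large adult human cohorts, stochastic PROFUMO can give much higher agreement at 100–150 modes. That might reflect fewer spurious edges or merely shrinkage toward the group prior, so agreement is a risky criterion.

Fit both sizes with the stochastic version, as the classic one can discard all but about 40 modes. Even then, count the non-empty, non-artefactual survivors, and keep 25 if few extras remain. Otherwise, as a reasonable default, choose the fit that better predicts trainability in held-out dogs.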